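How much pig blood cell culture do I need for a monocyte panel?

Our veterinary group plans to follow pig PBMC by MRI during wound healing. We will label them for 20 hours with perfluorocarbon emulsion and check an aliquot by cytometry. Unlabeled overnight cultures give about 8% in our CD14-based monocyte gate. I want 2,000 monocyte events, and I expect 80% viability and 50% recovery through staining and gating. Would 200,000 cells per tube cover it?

Best answer: Most people would scale from that 8% and add a few-fold reserve, as you have, but this assumes labeling preserves the mixture. In human PBMC, overnight perfluorocarbon treatment can make the CD11b+CD14+ fraction roughly 8 to 17 times smaller while viability stays high. Low-attachment plastic and scraping do not reliably prevent it. Evidence is sparse even for humans, so use those figures only to size a pig pilot.

1. Confirm that your 8% comes from controls with the same medium, timing and harvest as the labeled cells.

2. Work out what a similar decline would mean. Multiplying by 0.06–0.12 gives about 0.5–1%.

3. Set the initial live event budget to your target divided by (control fraction × 0.05). You get 2,000 / 0.004, or 500,000.

4. Divide by 0.8 and then by 0.5 to cover your expected losses. That calls for 1.25 million cells per tube. Have the instrument stop at 2,000 monocytes if it can.

5. Test split cultures from several pigs, including any journey to the imaging facility. Divide each labeled frequency by its control, and use slightly less than the lowest result in place of 0.05.

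6. Count how many monocytes each flask actually returns. Look at the plastic after harvest, and stain the cells from an additional cold EDTA wash. Add a pig-validated monocyte gate that does not depend on CD14.

Finding monocytes in the wash suggests sticking. Finding the expected number with faint CD14 suggests that your usual gate misses them. The cause is unsettled, and there is no proven harvest fix.

If they really are being left behind, collecting more events will not restore them to your imaging dose, and those recovered may be a biased subset. Keep this allowance for the monocyte gate alone, and pilot again if you purify the cells or change the label or incubation time.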